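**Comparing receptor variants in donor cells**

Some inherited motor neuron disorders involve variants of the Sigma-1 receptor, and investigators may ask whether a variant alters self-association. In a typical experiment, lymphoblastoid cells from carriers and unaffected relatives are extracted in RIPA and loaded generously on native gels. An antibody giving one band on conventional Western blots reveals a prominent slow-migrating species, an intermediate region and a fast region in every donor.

The prominent species should be presumed non-specific. Heavily loaded native lanes can carry high background that diminishes with less lysate yet remains after receptor knockout. Conventional Westerns cannot exclude this, because denaturation changes what antibodies encounter. Including the band masks differences between donors.

Express intermediate (oligomer) intensity as a proportion of intermediate plus fast (protomer) intensity. This pattern is not established across cell types, so two controls are required. Both measured regions must disappear in a matched knockout, and antagonist treatment of normal cells should transfer signal from fast to intermediate.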